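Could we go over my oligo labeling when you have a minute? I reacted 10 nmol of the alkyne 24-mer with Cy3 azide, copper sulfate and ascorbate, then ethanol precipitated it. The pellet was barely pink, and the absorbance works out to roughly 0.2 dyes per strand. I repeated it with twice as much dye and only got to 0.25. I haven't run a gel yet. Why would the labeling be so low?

Since doubling the dye barely helped, I suspect the copper catalyst is dying, especially as you mention no ligand. Try 100 µM oligo, 3 equivalents of azide, 0.5 mM copper premixed with 2.5 mM THPTA, and 5 mM fresh ascorbate. Flush with nitrogen and leave it capped for 2 to 4 hours.

Next, EDTA from TE buffer could be trapping copper, so desalt first. Nonsulfonated Cy3 azide may also be precipitating, which 50% DMSO should prevent.

Run a 20% denaturing gel beside the starting oligo, imaging Cy3 before staining. Mostly unshifted DNA confirms poor conversion, while a smear suggests copper damage. If so little improves that you're still near 25%, check the oligo by mass spectrometry for missing alkyne, then reorder it or purify the labeled fraction by HPLC.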